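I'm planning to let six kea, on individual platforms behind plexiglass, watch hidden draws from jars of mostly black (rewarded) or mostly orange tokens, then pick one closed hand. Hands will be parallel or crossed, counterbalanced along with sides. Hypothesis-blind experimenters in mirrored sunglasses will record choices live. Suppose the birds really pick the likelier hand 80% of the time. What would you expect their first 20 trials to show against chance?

I'll start with what an 80% chooser produces. Over 20 roughly independent trials, I expect 16 correct against a chance expectation of 10, with a standard deviation of about 1.8. A two-sided binomial test needs at least 15 correct, which gives p of about 0.04, and a bird with that true accuracy gets there about 80% of the time.

Could live scoring distort this? A kea picking one of two separated hands makes a fairly distinct choice, and the scorers don't know the hypothesis. They may notice which token appears, but that gives them little reason to systematically misrecord the hand. Crossed hands could cause an occasional slip, so I'd define a choice as the first hand touched. Even random errors on 5% of trials, which seems generous, would only lower recorded accuracy to 77%. That might move a borderline bird across the threshold, but erasing the group effect would take errors on a large share of trials. I don't see that happening here.

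I also wonder about side preferences or cues from the experimenter. Counterbalancing sides and crossing hands means that a simple side habit would score near 50%, while the sunglasses and hidden draws limit cueing. In any case, the supposed 80% already describes how often the birds choose correctly.

So I expect clearly above-chance performance, with most birds scoring 14 to 18 out of 20 and the group totalling around 96 out of 120, against 60 by chance. About five of the six should be individually significant. All six will pass only about a quarter of the time, so one or two falling just short would be entirely consistent with every bird having the same ability.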